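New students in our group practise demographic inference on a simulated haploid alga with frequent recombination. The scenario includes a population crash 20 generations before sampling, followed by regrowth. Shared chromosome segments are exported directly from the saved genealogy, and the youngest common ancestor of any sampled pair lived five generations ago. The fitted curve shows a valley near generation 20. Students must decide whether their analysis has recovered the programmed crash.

1. Read the youngest ancestor's age, because it settles whether close family could explain the valley. Even correctly identified segments can produce a spurious IBDNe dip here when they are younger than 1.5 generations. Deleting them removes much of that dip in simulations, although real samples lack the ages needed to do so. Here nothing is younger than five generations, so that cause is excluded.

2. Fit the complete sample as usual. An age filter would delete nothing, and segments taken from the genealogy contain no calling errors.

3. Use the standard 2 cM threshold. Moving to 4 cM would degrade the older history, and it spares long family segments even when they are present.

4. Overlay the programmed history, since it provides independent truth. If the valley matches within its uncertainty, record that the crash was recovered.

5. Repeat with a few random seeds. Laboratories disagree about how these curves behave, so verify your own result without assuming it holds everywhere.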